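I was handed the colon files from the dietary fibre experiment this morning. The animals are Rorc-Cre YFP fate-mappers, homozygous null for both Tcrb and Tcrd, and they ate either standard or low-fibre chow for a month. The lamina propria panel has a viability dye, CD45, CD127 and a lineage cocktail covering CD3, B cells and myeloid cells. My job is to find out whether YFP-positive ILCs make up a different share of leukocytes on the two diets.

Before drawing anything, I should ask what else could be YFP-positive and lineage-negative. Ordinarily I would worry about αβ T cells, which acquire the label during development and can shed enough surface receptor to pass as CD3-negative. They are so plentiful that a small leak can fill half the gate or more. With a T-cell-sufficient strain, I would want a separate CD5 channel, because CD5 stays high on those cells, and I would discard the positives before using the name ILC.

These mice lack both Tcrb and Tcrd, so they make neither αβ nor γδ T cells. The source of that contamination is missing, and I have no reason to request new samples with CD5 or to discount the counts. They do have B cells, which the cocktail already covers.

I will therefore gate live CD45-positive singlets, then lineage-negative, YFP-positive, CD127-positive cells. I will divide by live CD45-positive singlets for each animal and compare the diets. My figure will say "fate-mapped ILCs", since YFP records past RORγt expression as well as present.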